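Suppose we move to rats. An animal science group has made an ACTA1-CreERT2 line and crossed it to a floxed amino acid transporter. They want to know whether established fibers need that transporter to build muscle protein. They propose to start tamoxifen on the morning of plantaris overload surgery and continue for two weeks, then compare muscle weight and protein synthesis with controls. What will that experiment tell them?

A muscle biologist would spot that the drug is present just as satellite cells wake up. Their descendants activate skeletal actin as they differentiate, so they may lose the transporter as well, probably before fusion. And faulty fusion alone can remove more than half of fiber growth, weaken Akt signaling and protein synthesis, and increase fibrosis. You could easily pin all of that on established fibers.

The most important repair is timing. First, give five daily doses to undisturbed animals, ending fourteen days before surgery. Second, let the drug clear. Two weeks is a cautious choice that hasn't been optimized, and a stable transporter may take longer to vanish. Third, withhold tamoxifen from the operation until collection.

Fourth, establish deletion in muscle that had no surgery. Transcript in loaded tissue can come from progenitors, added nuclei or infiltrating cells, even when Cre worked perfectly.

Fifth, measure what comes back inside fibers using in situ hybridization. In mice, expect most fibers to gain a nucleus within two weeks, far more than BrdU in single sections suggests. The unrecombined fraction is about 1 − e × N0/N1, where e is initial efficiency, N0 is nuclei per sham fiber, and N1 is nuclei per loaded fiber. If e were 0.9 and nuclear number rose by a fifth, a quarter would be unrecombined. With substantial re-expression, an absent phenotype leaves the question open.

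Sixth, test specificity yourself, because the mouse evidence is slim, laboratories differ, and rats may behave differently. Sort myogenic cells on days 3–7, including those differentiating. Tamoxifen-dependent recombination there calls for a longer washout.

Seventh, score fiber cross-sectional area, since muscles can get heavier without larger fibers. Stain for embryonic myosin near day 7 to catch new fibers, as it has mostly faded by day 14.

Finally, if added nuclei might hide an effect, run an extra, continuously dosed group and read it as targeting both fibers and differentiating progenitors. A Pax7-CreERT2 comparison, if available, helps tell their roles apart.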